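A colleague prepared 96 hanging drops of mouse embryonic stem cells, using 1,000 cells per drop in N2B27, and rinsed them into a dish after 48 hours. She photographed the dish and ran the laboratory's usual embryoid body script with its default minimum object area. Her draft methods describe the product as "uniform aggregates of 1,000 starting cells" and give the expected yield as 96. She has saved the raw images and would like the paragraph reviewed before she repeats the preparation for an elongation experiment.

The stated yield, cell number and uniformity all depend on each drop having formed a single aggregate. That is reasonable for drops in serum with LIF, and for N2B27 in round-bottomed wells. N2B27 drops at this density, however, usually contain several aggregates of differing sizes by day two. The inherited area filter could conceal this by rejecting the smaller ones, leaving a deceptively large and even population.

She should withdraw those claims and inspect the rejected objects in her raw images. Pooled images cannot show which drop an aggregate came from, so a proper description requires a repeat.

1. Image about ten drops intact, just before harvest, and average their aggregate counts to obtain k. This behaviour is only thinly documented, with no dependable figure to borrow.
2. Calculate the expected harvest as 96 × k × the fraction recovered.
3. Replace "1,000 starting cells" with an average of no more than 1,000/k. Equal spheres would have k^(-1/3) times the diameter of a single aggregate, or 63% if there were four. Real sizes will scatter.
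4. Reset the magnification, number of fields and minimum area from the intact-drop images, retaining small aggregates.
5. Present the per-drop counts and all measured sizes.
6. Investigate any large deficit against the predicted harvest for handling loss, fusion or overfiltering. A total near 96 would not validate the script.

For the elongation experiment itself, she should switch to non-adherent, round-bottomed 96-well plates. She can seed a counted suspension at about 300 cells per well and try roughly 200–800 for her line. Very small aggregates may grow badly, while disorganisation and multiple outgrowths become likely above about 600–800 cells. She should verify one aggregate per well at 48 hours and keep them separate to avoid fusion. Consistent shapes also require well-timed signals, best given at 48–72 hours.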